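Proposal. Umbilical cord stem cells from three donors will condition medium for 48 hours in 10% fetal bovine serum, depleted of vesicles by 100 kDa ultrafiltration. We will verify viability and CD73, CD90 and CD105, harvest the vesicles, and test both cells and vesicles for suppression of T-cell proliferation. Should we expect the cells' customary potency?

Review. The depletion step is described only by what it is meant to remove. Physical separations are seldom that selective, and when the remainder has to sustain something living, the incidental losses become an unplanned treatment.

Here that treatment is withdrawal of most serum protein, growth factors among it. These cells can grow more slowly and modulate immune responses more weakly within your 48 hours, while passing both of your quality checks. You could therefore underestimate all three donors.

Please don't assume that 10% makes up for ultrafiltration, as results at that level are inconsistent. Pilot serum precipitated with PEG 6000, which should be about as low in particles and some four times richer in protein. Add 50% stock to a final 10%, incubate overnight at 4°C, pellet at 1,500 × g for 30 minutes, and sterile-filter the supernatant. Use it at 5%, the only level with any evidence of preserved growth, and compare each donor's 48-hour proliferation with that in untreated serum. Because the effects of residual PEG are unknown, add PEG alone and a cell-free preparation to the T-cell assay.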